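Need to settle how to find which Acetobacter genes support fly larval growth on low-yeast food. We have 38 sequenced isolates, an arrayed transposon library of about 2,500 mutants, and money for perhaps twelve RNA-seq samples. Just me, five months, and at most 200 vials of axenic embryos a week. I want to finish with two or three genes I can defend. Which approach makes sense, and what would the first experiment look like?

I'd screen the 38 isolates, associate growth with gene content, and test the candidates using your arrayed mutants. Screening all 2,500 in triplicate would take over 37 weeks, and RNA-seq won't establish causation.

1. Start with each isolate, the library parent and an axenic control at four vials each, or 160 vials. Use about 30 embryos and 50 µl of washed culture at OD600 0.1 per vial, on food that clearly delays axenic larvae (pilot 0.5 to 2% yeast if unsure).
2. Run three weekly blocks, scoring pupariation daily and treating vials as replicates. Plate food to distinguish poor bacterial growth from poor host support.
3. In month two, associate gene presence with median pupariation time, correcting for phylogeny.
4. In month three, test 40 to 60 candidate mutants, including the PQQ-dependent alcohol dehydrogenase pathway, which is already linked to larval growth.
5. Spend the remainder confirming the best three with independent insertions and complementation, which make them defensible.

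Check immediately that the library parent promotes growth and the insertions are mapped. If they aren't mapped, redirect the RNA-seq money to pooled insertion mapping. If the isolates barely differ or the effect follows one clade, screen about 500 metabolic mutants in single vials and retest the slowest.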